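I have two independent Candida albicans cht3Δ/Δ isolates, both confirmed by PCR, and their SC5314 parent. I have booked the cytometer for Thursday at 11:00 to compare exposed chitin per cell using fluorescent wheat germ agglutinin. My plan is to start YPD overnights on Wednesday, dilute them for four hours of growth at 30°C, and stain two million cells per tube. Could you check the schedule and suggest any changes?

Start on Tuesday and replace the liquid cultures with two rounds of growth on Winge agar. Your isolates will form chains in YPD broth, and the instrument will read each chain as one bright cell. Sonication may not split them, while gating them away could discard the typical cells. On this nutrient-poor agar at 30°C, they should separate much as the parent does.

1. By Tuesday afternoon, prepare plates with 3 g yeast extract, 2 g glucose and 20 g agar per liter.
2. At 18:00 on Tuesday, streak all three strains and put them at 30°C for 24 hours.
3. At 18:00 on Wednesday, restreak onto new Winge plates for 14 hours at 30°C. Also start one mutant in YPD broth as a clustering control.
4. At 08:00 on Thursday, harvest the plates directly into PBS, wash, and resuspend. Drop the four-hour outgrowth, which would let chains form again. Liquid Winge is no substitute, since it can trigger filamentation.
5. Before counting, view about 300 particles per strain and divide the number of cell bodies by the number of particles. Both isolates should be close to SC5314, showing mainly lone cells and budding pairs. Do this even if time is short, because the method rests on limited, qualitative evidence.
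6. Count and stain your two million cells per tube. At 11:00, gate singlets using forward scatter area against width, followed by the equivalent side scatter plot. Check that all three strains retain similar fractions. If the isolates are still clustered, quantify individual cells from microscope images.

Do not doubt your deletions if the plate-grown cells look normal. The YPD tube is where the defect should show. Label the staining data with medium and growth phase as well, because a difference in chitin exposure during exponential growth in broth may not appear on agar.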